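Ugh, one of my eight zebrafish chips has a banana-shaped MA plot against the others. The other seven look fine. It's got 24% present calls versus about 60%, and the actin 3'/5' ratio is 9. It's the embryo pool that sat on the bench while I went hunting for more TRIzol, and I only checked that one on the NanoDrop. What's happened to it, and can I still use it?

The RNA almost certainly degraded while the embryos sat on the bench, and I'd drop that chip. Labeling primes from the poly(A) tail, so broken transcripts lose their 5' signal, giving you a ratio of 9 when you'd want about 3 or less. Weaker transcripts then sink into background, explaining the low present calls and the banana. The NanoDrop couldn't have warned you, because degraded RNA absorbs much like intact RNA.

To confirm, run the leftover RNA beside a good sample on a Bioanalyzer, TapeStation or gel:

- A smear with a weak 28S band, or a RIN below about 7, means degradation. You'll need a new pool, since relabeling won't help.
- Crisp ribosomal bands point to the less likely explanation, poor labeling from phenol or salt carryover. Check for a low 260/230, clean it up on a column and relabel for a new chip.

Normalization may straighten the plot, but it can't restore the signal, and because transcripts degrade unevenly you'd get false changes. Rerun RMA on the seven good CEL files alone, then decide according to what's left:

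- If that group still has three replicates, carry on. Limma handles unequal groups, and you can report the exclusion with these QC numbers.
- If it has two or fewer, replace the pool at the same stage, ideally alongside a fresh one from the comparison group so you can estimate the batch effect.
- If replacement is impossible, analyze the seven and confirm the key genes by qPCR on new pools.

Next time, keep the embryos alive in their medium until the TRIzol is aliquoted. Then remove the liquid and homogenize immediately, using about 1 mL per 50 embryos. The homogenate keeps for months at -80°C, and if you're caught short again, you can snap-freeze drained embryos in liquid nitrogen. Check every sample's integrity before labeling, aiming for a RIN of 8 or more, and freeze a spare pool per condition.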